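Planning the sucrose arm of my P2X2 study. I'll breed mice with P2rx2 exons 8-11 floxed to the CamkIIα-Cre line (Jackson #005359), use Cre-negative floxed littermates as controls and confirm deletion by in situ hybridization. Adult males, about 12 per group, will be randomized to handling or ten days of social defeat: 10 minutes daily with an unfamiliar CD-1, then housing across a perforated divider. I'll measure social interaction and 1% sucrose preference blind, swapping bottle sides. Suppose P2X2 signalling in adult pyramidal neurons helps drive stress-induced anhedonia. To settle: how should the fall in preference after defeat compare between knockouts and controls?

Sucrose preference is the share of total drinking taken from the sweet bottle, so it responds to reward value, taste, thirst and side habits. Using a ratio and swapping sides deals with much of the last two, and a forebrain-directed deletion should spare the P2X2 receptors needed for peripheral taste signalling. If neuronal P2X2 played no part, defeat should lower preference about equally in both genotypes.

A developmental effect of the deletion could imitate protection. However, this line, T29-1, begins recombining at around the third postnatal week, after pyramidal neurons have been born, migrated and made their main connections. An adolescent effect remains possible, but it would have to alter stress sensitivity enough to mimic or cancel the adult contribution, and nothing given suggests that. Similar preference and social interaction in the handled groups would argue against a general disturbance, while deletion induced in adulthood would be the follow-up for proving timing.

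The deletion could also turn up in the wrong animals, because this driver can recombine floxed alleles in the male germline. Cre-negative controls could then inherit a deleted allele, and a body-wide null could impair sweet taste. Passing Cre through the mothers and genotyping for the deleted allele makes this a small concern. The planned in situ hybridization will establish the regional extent of loss, which is typically strongest in CA1.

Under the stated supposition, preference should fall less after defeat in knockouts than in floxed controls. As a rough illustration, both handled groups might sit near 80 to 85%, with defeated controls dropping to 60 to 70% and defeated knockouts staying around 75 to 80%. Partial protection is likelier than complete protection, since P2X2 is only one contributor. The deciding comparison is the genotype-by-stress interaction, including all defeated mice regardless of their social interaction scores.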